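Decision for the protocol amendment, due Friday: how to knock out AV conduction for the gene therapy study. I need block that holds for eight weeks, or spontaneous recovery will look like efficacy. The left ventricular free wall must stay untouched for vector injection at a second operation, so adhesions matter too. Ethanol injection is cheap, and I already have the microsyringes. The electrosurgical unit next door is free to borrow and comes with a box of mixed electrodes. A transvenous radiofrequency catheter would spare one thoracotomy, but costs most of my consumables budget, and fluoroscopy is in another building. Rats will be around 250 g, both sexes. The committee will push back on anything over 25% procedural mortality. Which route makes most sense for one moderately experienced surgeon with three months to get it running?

I'd use the borrowed electrosurgical unit with a thin blunt electrode on the heart's surface, through a small right thoracotomy, leaving the left chest untouched for vector injection. Ethanol spreads less predictably and can give temporary block, while the catheter adds too much cost and development time.

1. In month one, I'd learn the approach on about five cadavers, then establish settings in five terminal procedures. Choose a smooth, rounded tip about 0.8 mm across, or polish one from wire. An embedded needle tends to stick when energized and cause fatal bleeding on withdrawal, while a 2 mm tip usually catches the aorta.

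2. Surgery needs isoflurane, ventilation, warming, buprenorphine, a local block, a good return pad and continuous ECG. I'd enter around the fourth space, avoid the internal thoracic artery, open minimal pericardium and lift the right atrial appendage. The landmark is the fat pad between the aortic root and medial right atrial wall. Rest the tip between the pad and aorta, without penetrating the muscle or touching the aorta.

3. Power doesn't transfer reliably between units, so I'd try coagulation at 20 W for 5 seconds or 25 W for 3 seconds on fresh tissue, then adjust in the terminal procedures.

4. I'd require 15 to 20 minutes of complete dissociation before closing, allow at most two applications, and have temporary pacing ready for slow escape rhythms.

5. By week four, I'd start a survival pilot of ten rats, five per sex, so that eight weeks of follow-up fits. Results vary between labs, and needles work in some, so check that your tip gives acceptable mortality and block lasting all eight weeks. Females will be older at 250 g, so I'd track outcomes by sex.

Only rats with complete block on days 7 and 14 would be randomized, with weekly ECGs and concurrent control vector animals thereafter. Recovery shows up as P waves conducting again, which separates it from a faster independent ventricular rhythm. Terminal atropine challenge and histology would back that up.

Friday's amendment should list training animals separately, allow about a third extra for deaths and failed block, and require review at a third pilot death. I'd also include 70% ethanol, in 10 µL increments through the same exposure, so the fallback needs no second amendment. It would need its own durability check.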